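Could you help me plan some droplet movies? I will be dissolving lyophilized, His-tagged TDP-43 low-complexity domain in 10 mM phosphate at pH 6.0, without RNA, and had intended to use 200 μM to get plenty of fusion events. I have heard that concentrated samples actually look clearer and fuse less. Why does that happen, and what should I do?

It does happen in your preparation, but the reason has not been settled. Droplets are a few micrometers wide and fuse at 40 μM, whereas at 100 μM they are submicrometer and do not. At 200 μM, the sample is clearer than at 100 μM and still lacks evident fusion.

Helix contacts between neighboring molecules might become strong enough to stall growth. Another possibility is that acid left from purification lowers the pH as you add powder.

You can proceed without knowing which is right. Prepare 40 μM, wait 5 min at 25 °C and look for merging under the microscope, since cloudiness cannot distinguish too much protein from too little.

Should you later need a concentrated sample, compare its pH with that of the fusing one by microelectrode. Remake it to match if they differ, and image both at equal ages. Keep that concentration, with pH controlled, if fusion returns. Otherwise, work downward through fresh twofold steps and pick the best.

Your movies only require fusion, so make them at 40 μM.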